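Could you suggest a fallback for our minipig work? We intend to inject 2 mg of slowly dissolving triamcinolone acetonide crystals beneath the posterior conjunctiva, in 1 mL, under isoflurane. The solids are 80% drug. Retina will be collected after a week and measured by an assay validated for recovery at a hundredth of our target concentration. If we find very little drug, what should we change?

Most people would question the assay, but yours is validated far below the level that matters. I'd think instead about how much tissue the dose is laid across. When a source sits between its destination and a sink, enlarging it opens up both, and the sink may benefit more.

A millilitre will balloon the conjunctiva, bringing crystals close to many vessels and lymphatics, and some may escape through the puncture. You might then decide that the steroid can't cross pig sclera when much of it never had the chance.

Try less fluid before more drug. For sunitinib pamoate suspensions in rats and rabbits, concentrating a fixed dose can raise retinal levels severalfold, probably by reducing conjunctival clearance. The evidence is slim, and your system needs its own test. Find the highest solids concentration that injects reproducibly: at 80 mg/mL, your dose would take about 31 µL. Compare that with 1 mL, changing only the saline. Assay the injection site immediately and at later times as well as the retina. An initial shortfall would suggest reflux or underdosing, and a steeper fall would suggest clearance.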